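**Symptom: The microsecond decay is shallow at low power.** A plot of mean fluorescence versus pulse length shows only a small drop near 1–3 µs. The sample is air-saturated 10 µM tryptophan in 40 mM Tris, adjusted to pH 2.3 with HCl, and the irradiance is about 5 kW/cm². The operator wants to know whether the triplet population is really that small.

**Assessment:** A shallow drop can be deceptive when acid is the only additive. An overlapping increase in emission, attributed to slow proton exchange after excitation, then cancels part of the triplet signal. This sample already has 40 mM Tris, which suppresses the increase at such modest irradiance, even at pH 2.3. The straightforward reading therefore holds, and few molecules are in the triplet state.

**Explanation:** The triplet fraction equals b/(b + kt). Weak illumination keeps the formation rate b low, while dissolved oxygen keeps the decay rate kt high, so a small amplitude is expected.

**Action:** Continue with the same solution and the standard model of triplet, radical and slower dark state. If the drop is too close to the noise, average for longer or remove oxygen to enlarge it. To obtain the intersystem crossing rate, divide b by the product of the excitation rate and the fluorescence lifetime. Take the lifetime for pH 2.3, which is shorter than the neutral value of 3 ns.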